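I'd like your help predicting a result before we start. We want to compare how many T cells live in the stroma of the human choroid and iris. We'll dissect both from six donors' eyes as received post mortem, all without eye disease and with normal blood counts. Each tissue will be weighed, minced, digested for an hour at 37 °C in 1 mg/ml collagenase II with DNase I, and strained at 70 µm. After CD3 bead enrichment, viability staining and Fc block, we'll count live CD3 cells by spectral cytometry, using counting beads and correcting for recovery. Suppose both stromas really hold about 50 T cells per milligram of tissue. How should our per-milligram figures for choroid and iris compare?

Mincing and digestion release cells from everything in a piece of tissue, including its blood vessels. CD3 enrichment and cytometry then count a T cell from a vessel lumen just as they count one from the stroma. Since these eyes have not been perfused, the question is whether trapped blood could contribute enough to rival 50 cells per milligram.

It easily could. Normal blood contains roughly 1,000 to 1,500 T cells per microlitre, and a microlitre weighs about a milligram, so just 3 to 5% blood by weight would double your count. The choroid consists largely of vessels. If it retains roughly 10 to 30% blood after death, that adds about 100 to 450 T cells per milligram. The iris is less blood-rich, and a few percent would add some tens of cells.

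Your choroid figure should therefore come out higher, plausibly by severalfold, even though the stromal densities are equal. Both will probably exceed 50, with the size of the gap depending on post-mortem pooling and drainage. Recovery correction will not remove this bias, and it will recur across donors.

To compare the stromas, stain sections for CD3 and a vessel marker such as CD31, and count only cells outside lumens. CD69 and CD103 staining alongside matched donor blood would add supporting evidence, although not all stromal T cells carry these markers. Rinsing alone will not reliably empty the vessels.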